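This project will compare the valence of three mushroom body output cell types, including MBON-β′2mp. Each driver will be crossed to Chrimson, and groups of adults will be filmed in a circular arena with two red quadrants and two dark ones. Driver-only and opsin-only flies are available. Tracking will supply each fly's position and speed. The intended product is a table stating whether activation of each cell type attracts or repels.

**Design.** Every driver will be tested at 1, 5, 10, 20 and 50% of maximum intensity. A single setting cannot fill the table, because activation of MBON-β′2mp has opposite effects on preference in dim and bright light, relative to controls. Such reversal is established for only two cell types, and its direction depends on the type, so each driver gets its own series. We accept the cost in flies.

**Controls.** Both control genotypes will run at all five levels. Controls themselves avoid very dim red light and approach brighter light, so neither zero nor a control from another level is a valid baseline.

**Light records.** We will record irradiance at the arena floor, pulse pattern and duration. Percentages alone would not let anyone with a different diffuser reproduce the stimulus.

**Movement.** Before interpreting preference, we will compare walking with that of controls at each level. Activation at the top of the series sometimes impairs movement. Affected conditions will be reported as invalid for choice.

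**Outcome.** Each group's preference index will be the number of flies in red quadrants minus the number in dark quadrants, divided by the total. The activation effect will be the experimental mean minus each control mean at that intensity, with confidence intervals.

**Inference.** For each driver, we will model the index using genotype, intensity as a categorical factor, and their interaction. Statements that the effect varies with intensity will rest on the interaction, because one significant level among nonsignificant ones does not establish a difference.

**Follow-up.** An effect confined to one level will be retested in fresh animals. A driver with no effect anywhere will have its opsin function verified before we interpret the null.

**Reporting.** The table will have a column for every irradiance. A cell type will receive a single label, limited to the tested range, only if its valid effects agree in direction.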